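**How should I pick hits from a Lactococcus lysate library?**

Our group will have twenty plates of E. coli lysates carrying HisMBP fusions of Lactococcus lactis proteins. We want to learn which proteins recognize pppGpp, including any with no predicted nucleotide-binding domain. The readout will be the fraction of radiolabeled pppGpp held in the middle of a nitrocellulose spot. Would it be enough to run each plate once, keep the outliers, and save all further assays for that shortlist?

**Best answer**

That shortlist could lack a protein you really want. A true binder can land slightly below the threshold with probe alone and then stand near the top when unlabeled GTP is included. No amount of work on the shortlist recovers a protein that never got onto it, so put all twenty plates through both conditions.

Split the lysates into two sets. Give both roughly 0.2 nM ³²P-pppGpp, and give one set 100 µM unlabeled GTP as well, which is a serviceable concentration that may not be the best one. Spot, image, and obtain fraction bound as you planned.

Now compute Z = (well value − plate mean)/plate standard deviation, keeping the statistics for the two conditions separate. Your shortlist is every well over 2.5 in at least one set. Plenty of hits will disappear with GTP, and these may bind both nucleotides. Wells that stay positive or turn positive are your prospects for selective binding. Verify the candidates by titrating purified protein, and remember that cells contain millimolar GTP, far more than you used here.

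The evidence for the extra sensitivity is narrow. It comes from a single target, the regulator PurR, in E. coli lysates expressing Bacillus anthracis proteins. The favored explanation is that GTP knocks probe off proteins that accept either nucleotide, reducing the background and its spread. Ordinary differences between runs remain a possible cause.

To see whether GTP helps your library, make dilutions of a known selective binder in empty-vector lysate, covering signals on both sides of the threshold. Assay them alongside a representative plate in three paired runs with and without GTP, using only library wells for the statistics and a GTPase as the competition control. If borderline dilutions gain no more than the scatter between runs, you can screen plain and retest near misses both ways. If they gain more, or you skip this check, run all twenty plates both ways.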